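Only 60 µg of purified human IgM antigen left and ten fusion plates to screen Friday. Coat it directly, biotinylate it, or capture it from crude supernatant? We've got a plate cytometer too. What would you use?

I'd capture it from crude supernatant, provided that contains the same IgM, and save the purified material for confirming hits. Direct coating at 1 µg/mL and 50 µL per well would consume 48 µg before any repeats.

1. Coat overnight at 4°C with goat anti-human IgM, mu-chain specific, at 2 µg/mL and 50 µL per well. Block with 1% BSA.

2. Add crude supernatant diluted to roughly 0.5 to 1 µg/mL IgM for an hour. Allow 60 mL for ten plates, and wash with PBS containing 0.05% Tween 20 between steps.

3. Add hybridoma supernatants for an hour, including diluted immune serum and medium controls on each plate.

4. Detect with Fc-gamma-specific goat anti-mouse IgG HRP, adsorbed against human immunoglobulins, starting at 1:5,000. Develop with TMB. Avoid H+L conjugates, which also detect mouse IgM: even mouse-adsorbed capture antibody can bind it directly, making IgM secretors look positive.

5. Retest hits against capture antibody alone, your purified IgM, an unrelated human IgM with the same light-chain type, and pooled human IgG. Binding to both IgMs but not IgG suggests anti-mu, binding only to yours suggests anti-idiotype, and binding to IgG as well suggests anti-light chain.

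Run one pilot plate by Wednesday, titrating the crude supernatant against immune serum, so you can coat on Thursday. Choose the most dilute supernatant that gives nearly full signal, and check that captured IgM with conjugate alone stays blank. Irrelevant mouse IgM at about 10 µg/mL should read blank too. If it doesn't, add a parallel screen with protein G-HRP, which ignores IgM but may miss weak IgG hits. That needs F(ab')2 capture antibody, since protein G binds intact goat IgG.

If capture is weak, the crude supply is short or you want IgM-class antibodies too, coat directly at 0.5 µg/mL. That uses about 25 µg, and you can test it on the same pilot plate. Here, a human-adsorbed H+L conjugate is fine for detecting both classes.

Biotinylation is better if you need antigen in solution and have no usable crude material. Capture the mouse antibodies, then add biotinylated IgM at about 100 ng/mL and streptavidin-HRP. The screen takes only about 5 µg, but you lose some during labeling and cleanup.

I'd keep the plate cytometer for checking hits on cells bearing surface IgM, unless you already have that assay working and cell staining is your main goal.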